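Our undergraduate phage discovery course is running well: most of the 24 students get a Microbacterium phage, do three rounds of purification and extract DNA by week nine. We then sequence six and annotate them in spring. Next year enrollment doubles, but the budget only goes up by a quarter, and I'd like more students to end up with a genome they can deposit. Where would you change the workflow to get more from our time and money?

I'd put the change into sequencing and annotation. Most of your students already reach DNA, but only six get a genome, so that is where extra money will go furthest.

1. Pool the sequencing. Phage genomes are so small that 48 barcoded libraries fit comfortably on one small Illumina run at 100-fold coverage or more. Library preparation becomes the main cost, so get quotes from your core and a commercial service, and ask about reduced-volume reactions or sharing a run.
2. Have students isolate individually, then continue in pairs with the better phage. That keeps downstream consumables near today's level and makes about 24 genomes a sensible target, with the spare isolates as backups.
3. Stop at two purification rounds when plaques are uniform, keeping the third for mixed plates. Use spot titers to find the right dilution before pouring full plates.
4. Check DNA before paying for libraries. Treat lysates with nuclease before extraction, quantify by fluorometry and run a gel. If you can't sequence everything, use restriction patterns to favor different phages, since Microbacterium collections often contain many close relatives.
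5. Give each pair one genome to annotate. Even three purification rounds can leave two phages in a stock, so have them first check the de novo assembly for a second well-covered phage genome or mixed bases. If a stock is mixed, separate and recheck its phages before assigning host range or morphology to either. Start from automated calls in Pharokka or your current software, have students curate them, and get a second pair to review against a checklist. Your own checking time is likely to be the next limit, so train a couple of former students as reviewers and make the submission file the final assignment.

Nanopore rapid barcoding is a good alternative if you can borrow a device and want students to do the sequencing, though apparent frameshifts need careful checking. Transposase-based libraries on either platform can miss genome ends, so choose ligation-based preparation if the price is close.

Before committing, send a dozen of this year's unsequenced DNAs through the new route. That gives you a real cost per finished genome and provides spares for students whose isolation fails.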